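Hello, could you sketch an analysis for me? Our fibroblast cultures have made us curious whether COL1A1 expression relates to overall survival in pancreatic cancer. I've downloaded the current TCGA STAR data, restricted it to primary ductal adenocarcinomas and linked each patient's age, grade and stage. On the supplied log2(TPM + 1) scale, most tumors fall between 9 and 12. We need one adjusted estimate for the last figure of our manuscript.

Fit a single Cox model to the data you already have, using z = (x − mean)/SD for expression and adjusting for age, grade and stage. Then check proportional hazards, and put the per-SD hazard ratio, its 95% interval and the data release in the legend.

I would ask for a second, separately processed quantification if the gene were near 1 TPM, where reassigning a few reads can reshuffle patients. Your values correspond to roughly 500 to 4,000 TPM, so that concern doesn't apply and one source will serve.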